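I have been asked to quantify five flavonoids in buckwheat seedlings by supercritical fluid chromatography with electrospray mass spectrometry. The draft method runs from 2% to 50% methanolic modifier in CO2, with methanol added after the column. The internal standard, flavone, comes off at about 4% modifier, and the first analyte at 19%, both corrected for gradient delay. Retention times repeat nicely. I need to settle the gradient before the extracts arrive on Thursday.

I should raise the start to about 15%, a few points below what my first flavonoid needs. Starting at 2% only serves to retain flavone, and it sends that peak into the source in CO2-rich mobile phase. The spray can pulse there despite the added methanol, scattering areas while retention times stay put.

Since I divide every analyte by flavone, its noise would reach all five results. For independent errors, relative standard deviations combine as RSD(ratio) ≈ √(RSD(analyte)² + RSD(standard)²), so the noisier peak dominates.

Support for the higher start is preliminary, and my column may not have the problem. I will therefore inject spiked seedling extract six times at each start and compare RSDs for flavone's raw area, the analyte areas and the ratios. I also need the early flavonoids to stay resolved.

Flavone may well land in the solvent front at 15%. If it does, or if the ratios are noisier than the raw analyte areas, I will replace it with a labelled flavonoid that elutes among my targets.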